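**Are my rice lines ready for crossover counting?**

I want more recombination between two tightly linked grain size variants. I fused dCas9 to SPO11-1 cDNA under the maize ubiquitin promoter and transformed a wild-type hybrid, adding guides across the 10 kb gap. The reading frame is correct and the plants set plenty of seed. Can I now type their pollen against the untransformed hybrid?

Checking the frame and seed set is customary, but native SPO11-1 keeps your plants fertile even if the fusion is inactive. With cDNA, it may well be.

Rebuild using the intron-containing gene. Require it to restore fertility in homozygous spo11-1 mutants while dCas9 alone does not.

Then type both hybrids alongside a blend of their parents' pollen. The blend's recombinants are all false and may match the real frequency, so compare rates as (test − blend)/(control − blend).

Even working fusions have a mixed record between groups, so test several independent events.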